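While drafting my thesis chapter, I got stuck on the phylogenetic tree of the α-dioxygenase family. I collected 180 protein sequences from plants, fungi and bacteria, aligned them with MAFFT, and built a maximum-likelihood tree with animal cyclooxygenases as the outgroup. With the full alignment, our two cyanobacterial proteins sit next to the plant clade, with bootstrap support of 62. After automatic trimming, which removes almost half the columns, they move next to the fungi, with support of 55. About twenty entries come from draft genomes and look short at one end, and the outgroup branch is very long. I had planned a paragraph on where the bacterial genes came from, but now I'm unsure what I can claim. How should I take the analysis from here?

For now, you can claim only that the placement is unresolved. Supports of 62 and 55 are both weak, and the switch probably reflects limited signal, made worse by the distant outgroup and possibly the fragments.

First, remove the cyclooxygenases, realign and build an unrooted tree, since long outgroup branches can attract divergent sequences. Next, drop entries covering less than about 70% of the domain, repairing the gene models of any you particularly need. Realign with MAFFT L-INS-i and compare untrimmed and gently trimmed versions (trimAl with -gt 0.2). Making these changes one at a time shows which matters.

Use IQ-TREE with model selection, including LG+C20+F+G, and 1,000 replicates each of ultrafast bootstrap and SH-aLRT. Look for at least 95 and 80, respectively, across alignments. Then compare the plant and fungal placements with an AU test on each alignment. Search for more bacterial and protist homologues too, as better sampling often helps more than different settings.

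If neither placement is rejected, you could write: "The position of the cyanobacterial sequences was weakly supported and sensitive to alignment trimming, leaving their origin unresolved." You can still discuss horizontal transfer as a hypothesis if the genes are patchily distributed or lie near mobile elements, but inferring its direction would need a reliable root and your sequences nested within a donor clade.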